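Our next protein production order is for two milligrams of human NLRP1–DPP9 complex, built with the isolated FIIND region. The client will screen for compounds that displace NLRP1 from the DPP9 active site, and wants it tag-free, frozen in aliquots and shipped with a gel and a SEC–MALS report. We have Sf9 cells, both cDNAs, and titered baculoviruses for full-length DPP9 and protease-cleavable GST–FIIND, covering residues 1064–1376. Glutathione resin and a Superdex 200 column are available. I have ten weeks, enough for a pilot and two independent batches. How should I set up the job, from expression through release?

Co-infection followed by GST capture should give me a complex, but I need the species that actually occupies the active site. FIIND cleaves itself before Ser1213 into ZU5 and UPA, which stay associated. That intact unit docks on the outside of DPP9, while the active site takes the N terminus of a second UPA that has lost its ZU5. In cells, degradation of the N-terminal fragment supplies this free UPA. My isolated FIIND may shed enough during expression, but nothing guarantees it, so I risk shipping a clean complex with little for the client's compounds to displace. Laboratories report mixed results on whether FIIND alone frees enough UPA.

The requested tests could miss this. Cleaved FIIND gives both fragment bands either way. SEC–MALS should read roughly 270 kDa for a DPP9 dimer carrying two FIINDs and 310 kDa with two extra UPAs, but partial occupancy and dissociation would blur that difference.

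GST dimerization is no lasting concern because the tag comes off, and an N-terminal tag leaves Ser1213 untouched. Sf9 cells should support autocleavage, which needs no partner and will show on the pilot gel. Yield is a matter of culture volume.

In weeks one to three, I will make a third virus encoding ubiquitin fused directly to residues 1213–1376, so that cellular enzymes expose the native serine. Week four will compare double and triple infections. Weeks five to eight will cover two independent batches, harvested at about 60 hours, captured on glutathione resin, cleaved on the column and polished on Superdex 200 without DPP-reactive inhibitors such as AEBSF. I will choose the pilot condition, and release thawed aliquots, on whether Val-boroPro displaces UPA from the complex on analytical SEC relative to vehicle. That result will ship with the gel and MALS report by week ten.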